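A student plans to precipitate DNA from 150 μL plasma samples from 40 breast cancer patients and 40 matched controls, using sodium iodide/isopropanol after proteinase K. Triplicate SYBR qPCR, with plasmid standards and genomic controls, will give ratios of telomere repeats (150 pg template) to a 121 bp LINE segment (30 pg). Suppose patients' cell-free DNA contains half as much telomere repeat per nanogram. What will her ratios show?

The ratio divides telomere signal by LINE signal, so it will follow telomere content provided that amplifiable LINE per nanogram is similar in both groups. The fivefold difference in template is a constant and cancels between patients and controls.

The first concern is scarcity. At roughly 5 to 10 ng per mL, 150 μL of plasma contains about 0.75 to 1.5 ng of DNA, while the triplicates need 0.54 ng. Some samples will be tight, but the design is feasible. Although 30 pg is only about five cells' worth, a LINE target has hundreds to thousands of copies per genome, so sampling noise is small. Both reactions also come from one extract, so an error in its measured concentration largely cancels.

Fragmentation deserves more attention. A 121 bp target survives intact in only about 28% of its occurrences in randomly positioned 166 bp fragments, whereas telomere primers can anneal anywhere along the repeat. Shorter DNA in patients would therefore lower the reference preferentially and raise the ratio. To erase a twofold deficit, however, amplifiable LINE would have to halve, requiring essentially the whole population to shorten to about 140 bp. Tumour-derived fragments can be nearly that short, but they are usually a small minority in breast cancer plasma. Even a 10% share would shift the reference by only about 5%. Extra long DNA from necrosis or leukocyte lysis would push the other way, which is a reason to process both groups' blood alike, but nothing here suggests a difference of comparable size.

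Her patients' ratios should therefore average about half those of the controls, equivalent to roughly one extra cycle in the telomere reaction relative to LINE, with some overlap between individuals. This measures relative telomere content in cell-free DNA, and does not by itself establish telomere length in the tumour.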